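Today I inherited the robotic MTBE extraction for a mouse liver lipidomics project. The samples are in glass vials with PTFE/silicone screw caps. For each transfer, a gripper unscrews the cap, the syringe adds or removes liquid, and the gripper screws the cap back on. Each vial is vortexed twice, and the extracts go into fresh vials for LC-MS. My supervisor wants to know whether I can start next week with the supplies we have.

Siloxane background in automated extractions arises when a needle repeatedly punctures a septum, breaking the PTFE face, and vortexing then washes MTBE across the bared silicone. If our robot worked that way, I would order plain PTFE discs, plus a conical side-port needle to keep from coring them.

Our gripper, however, takes the cap off for every transfer. No needle ever goes through an extraction septum, so the ether meets an intact PTFE surface during both vortex steps. The final injection vials will be pierced, but nobody shakes them afterward. I see no stage at which solvent washes damaged septa, and therefore no reason to change the caps or the needle.

I will go ahead with our stock. I will add labeled internal standards before extraction, confirm that the gripper tightens the caps enough to prevent leaks, and include the usual process blank. Recovery, linearity, precision, and carryover will get their routine checks. I can tell my supervisor that next week is fine.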